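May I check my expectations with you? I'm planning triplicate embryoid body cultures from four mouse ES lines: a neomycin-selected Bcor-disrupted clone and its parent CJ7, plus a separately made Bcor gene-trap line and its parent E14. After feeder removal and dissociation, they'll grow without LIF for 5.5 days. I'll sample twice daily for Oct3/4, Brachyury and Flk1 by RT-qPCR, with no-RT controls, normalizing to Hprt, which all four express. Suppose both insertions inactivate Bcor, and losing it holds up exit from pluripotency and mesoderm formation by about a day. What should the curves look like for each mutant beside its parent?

Let me start with the parents. Without LIF, Oct3/4 should hold for roughly two days and then fall, Brachyury should pulse around days 3 to 4, and Flk1 should rise just behind it. CJ7 and E14 may keep slightly different schedules, so each mutant belongs beside its own parent.

Could a lag just be something a clone picked up during selection? With one clone, it could. But your mutants were made separately, by different insertions in different backgrounds, so unrelated changes would have to slow the same transitions by a similar amount twice. That is unlikely enough that I'd attribute a matching delay to Bcor. A day also spans two sampling intervals, so you should resolve it.

Expect both mutants' curves to shift right by about a day. Oct3/4 starts at parental levels but stays high longer. Brachyury peaks around days 4 to 5, so it is below the parent early and above it once the parental pulse fades. Flk1 follows late and may still be climbing at day 5.5.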